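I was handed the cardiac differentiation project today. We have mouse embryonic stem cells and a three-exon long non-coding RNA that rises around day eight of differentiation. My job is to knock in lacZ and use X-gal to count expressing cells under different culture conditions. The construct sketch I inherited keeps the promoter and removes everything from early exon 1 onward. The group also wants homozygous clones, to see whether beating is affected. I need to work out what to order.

Ordinarily I would swap out the gene and trust the promoter, but that can give a real knockout with a silent reporter. I would then count expressing cells as negative. Even correct junctions and a beating defect would tell me nothing about lacZ.

So I need two donors. The counting donor will spare exon 1 and intron 1, in case they carry regulatory or splicing elements, and start lacZ in exon 2 with its own start codon and Kozak consensus. Its residual RNA might function, so the inherited design stays as my surer null. I will compare their phenotypes and check for a neighbor sharing the promoter, which would also favor exon 2.

The inherited design might report perfectly well. Failure is documented only at Hotair, and both my alleles are simply unvalidated.

Before counting, I will stain heterozygous day-eight cultures beside parental cells and proven lacZ cells, and measure the RNA in parental cultures. If the RNA is there and only the positive control turns blue, I will suspect the allele and count by in situ hybridization. If the RNA is missing, I will revisit timing and induction.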